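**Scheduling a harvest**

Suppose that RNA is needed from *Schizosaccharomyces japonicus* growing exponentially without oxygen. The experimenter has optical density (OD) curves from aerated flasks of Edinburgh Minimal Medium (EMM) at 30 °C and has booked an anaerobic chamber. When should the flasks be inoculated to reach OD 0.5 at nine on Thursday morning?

Aerobic curves cannot set this timetable. Although the yeast grows anaerobically without sterol supplements, and can roughly match its aerobic pace in EMM at 37 °C, success in EMM varies between laboratories without explanation. First passage it anaerobically in EMM, then follow a second anaerobic culture at your working temperature. Measure the lag and the exponential slope μ of ln(OD) against time. Provided OD 0.5 falls within exponential phase, allow lag + ln(0.5/starting OD)/μ. Should EMM fail, repeat with either tested substitute, yeast extract with supplements or buffered, supplemented yeast nitrogen base.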